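When does an average misrepresent its members? Consider a ligand that activates a receptor only at contacts between blood-vessel cells. Grind up the cells, and activation is nearly undetectable, probably because the quiet majority of receptors overwhelms the few that respond.

Now consider yeast RNAs listed as building up when a particular degrading enzyme is removed. Some don't when retested, possibly because they were misclassified, and including them changes the group's apparent pattern of DNA packaging. In each case, responders and nonresponders have been counted as one.

**Exercise**

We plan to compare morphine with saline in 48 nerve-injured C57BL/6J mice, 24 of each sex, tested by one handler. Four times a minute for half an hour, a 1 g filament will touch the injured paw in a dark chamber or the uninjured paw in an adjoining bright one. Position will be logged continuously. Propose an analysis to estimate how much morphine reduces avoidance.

**Solution**

The cohort has identifiable subgroups, and any that lacks the response will draw an overall estimate toward zero. Mice that never learn to avoid would dilute the effect like the quiet receptors, and, like the doubtful RNAs, can be recognised by testing for the defining behaviour. A small body of evidence points to females failing under this protocol, through an unknown cause. Morphine could then seem weak, or effective only in males.

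The analysis must begin by verifying avoidance in saline animals of each sex. RNAs can be screened individually, but these mice cannot, since a treated mouse that doesn't avoid may be showing relief.

Divide sessions into six five-minute bins, because total time in light can be similar even when only one sex learns. Take last-bin minus first-bin percent time in light. For each saline group, look for an overall dark preference and a positive shift, supported by its confidence interval. Estimate the morphine-saline difference where these appear, pooling only if both sexes pass and behave alike. Declare the result inconclusive for a sex that fails.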